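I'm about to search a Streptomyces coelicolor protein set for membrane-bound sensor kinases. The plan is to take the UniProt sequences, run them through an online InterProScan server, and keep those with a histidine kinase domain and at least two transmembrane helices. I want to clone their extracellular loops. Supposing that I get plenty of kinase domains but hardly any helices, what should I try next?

When one whole class of annotation goes missing from well-known inputs, ask whether that analysis was performed at all. Servers can serve ready-made results for entries they recognise, and those needn't cover every tool on the menu. Resubmitting or relaxing your filter would only rework the same incomplete answer.

Your kinase domains could be coming from such results while the helices are left out. Real membrane sensors would then look cytoplasmic, and you would discard the proteins you want.

This was seen with online InterProScan around 2013 for queries exactly matching UniProt, and was put down to licensing. Ready-made matches lacking TMHMM are the probable mechanism, though your server may work differently.

To find out, take a known membrane sensor from UniProt, such as E. coli EnvZ, and submit it alongside a copy with one conservative change, say lysine to arginine, away from the ends, hydrophobic stretches and catalytic motifs. A new header isn't enough. If only the edited copy has helices, your earlier negatives say nothing about solubility. Either way, run TMHMM directly on the original kinase sequences, apply your two-helix filter to that output, and take the loop boundaries from it.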